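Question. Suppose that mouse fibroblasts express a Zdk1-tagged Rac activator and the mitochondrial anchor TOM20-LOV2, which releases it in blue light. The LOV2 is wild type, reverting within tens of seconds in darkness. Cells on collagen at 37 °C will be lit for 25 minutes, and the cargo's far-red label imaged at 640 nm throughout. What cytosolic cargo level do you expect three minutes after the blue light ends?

Model answer. Imaging might be feared to keep the switch on, but LOV2 does not respond to 640 nm light.

The weaker point is that we are asked to predict a completed process from the speed of its opening event. Early events can run normally while later requirements fail, so such predictions tend to be optimistic. In mutant fruit flies, for example, the actin cones that separate bundled sperm can travel normally without wrapping each sperm in its own membrane.

Here LOV2 reversion is the travelling cone, and rebinding is the wrapping. Cargo must still be mobile and find an exposed anchor. If it cannot, the cytosolic level will exceed the baseline that the kinetics predict, and lingering Rac activity could pass for cellular memory.

I would therefore not count on baseline. In human cells, this anchor releases Zdk1-GEF-H1 normally but recaptures it inefficiently, probably through aggregation. An improved anchor, with moxBFP between coiled-coil linkers separating TOM20 from LOV2, gives recovery in only about half of cells after long illumination. For another cargo in mouse cells, this is a suspicion, and no residual level can be predicted.

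To settle it, pilot the full 25 minutes. For each cell, divide the bleach-corrected cytosolic fall in darkness by the rise in light, and look for aggregates and mitochondrial return. If values approach one, keep the anchor. If they stay low, try the improved version and record at least twice as many cells.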